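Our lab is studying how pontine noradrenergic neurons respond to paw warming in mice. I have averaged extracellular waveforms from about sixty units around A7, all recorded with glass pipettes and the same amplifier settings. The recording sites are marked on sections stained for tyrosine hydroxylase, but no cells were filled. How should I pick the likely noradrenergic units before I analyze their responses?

Best answer: Screen them by dividing onset-to-trough time (D3) by onset-to-zero-crossing time (D2). Display the main peak upward and define onset identically for every unit. D2 ends where the trace crosses baseline after that peak, and D3 ends at the bottom of the dip that follows.

It is tempting to pick broad, notched spikes, but you would lose smooth candidates and admit slow ordinary cells. When an ordinary spike broadens, both intervals grow together and their ratio hardly moves. In the noradrenergic type, the trough lags out of proportion, which raises the ratio.

Start by expecting ordinary units near 1.5 and candidates above about 1.7. Those values rest on limited rat evidence with a 0.3–3 kHz filter, so use a comparable band and recalibrate for your mice. Before looking at the warming responses, make a histogram of the ratios and draw the line between the clusters. A continuous spread does not justify two classes.

Finally, retain only candidates recorded among stained neurons, and describe them as putative. Certainty would require juxtacellular labeling.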